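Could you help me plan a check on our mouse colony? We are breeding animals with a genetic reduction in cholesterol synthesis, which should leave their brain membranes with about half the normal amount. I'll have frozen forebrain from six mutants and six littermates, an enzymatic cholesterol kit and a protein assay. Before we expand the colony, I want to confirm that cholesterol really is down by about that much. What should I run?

Your kit and protein assay will do the job.

A cholesterol reading can mislead when it is used to judge whether mild methyl-β-cyclodextrin has worked. In N2a cells, that treatment can move proteins out of detergent-resistant membranes while bulk cholesterol looks steady and the phosphatidylcholine and sphingolipid shares drop. Labs differ on this, so anyone doing that experiment should check all three lipids and run gradients on their own cells. You are confirming a halving caused by reduced synthesis, which a bulk assay sees easily.

Prepare membranes from the same forebrain region of every animal, handling both genotypes together. Assay each preparation in duplicate against a cholesterol standard curve, diluting as needed to stay in the linear range. Divide by membrane protein and average the duplicates, so that each mouse contributes one value. Then report the ratio of the mutant mean to the littermate mean, with its confidence interval.

If the ratio is near one half and clearly below one, go ahead and expand the colony.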